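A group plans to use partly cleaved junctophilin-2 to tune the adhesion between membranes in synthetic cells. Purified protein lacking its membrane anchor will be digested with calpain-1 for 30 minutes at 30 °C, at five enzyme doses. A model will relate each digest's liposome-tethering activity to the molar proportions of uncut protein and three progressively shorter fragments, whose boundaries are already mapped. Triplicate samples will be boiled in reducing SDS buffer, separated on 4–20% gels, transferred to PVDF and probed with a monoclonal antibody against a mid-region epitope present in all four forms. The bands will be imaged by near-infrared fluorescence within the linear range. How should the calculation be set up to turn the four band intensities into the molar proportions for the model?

I start with the simple calculation, dividing each band by the sum of all four. Each molecule carries one epitope, so signal should follow molecule number, and dividing by molecular weight would be wrong. Reducing SDS treatment largely removes conformational differences, and linear imaging disposes of saturation.

But the antibody counts only molecules that reach the membrane, stay there and remain accessible. Long forms can transfer incompletely, while short ones can pass through PVDF or wash off. Neither a shared epitope nor a gradient gel guarantees equal recovery, and triplicates would repeat the same bias.

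Would that be large enough to matter? If I assume an equimolar mixture in which the uncut form responds half as well as the others, its apparent share is 0.5/3.5, or 14%, instead of 25%. If its response is 0.9, the share is 0.9/3.9, or 23%. Both seem plausible, so the stated facts do not settle it. Because increasing calpain shifts material toward shorter forms, any such error could distort the fitted relationship with tethering.

I would therefore measure a response factor for each form, which is practical because the boundaries are mapped. I would prepare the four purified forms, determine their molar concentrations independently, and run a dilution series of an equimolar mixture on each blot. The slope of background-subtracted intensity against moles loaded gives each form's factor, k.

For each digest lane, the amount of a form is its background-subtracted intensity I divided by its own k. Its molar proportion is that I/k divided by the sum of all four I/k values. I would calculate this per lane, then average the triplicates.

I expect the factors to differ, though I cannot predict by how much. I am confident in the calibrated calculation either way, since equal slopes simply reduce it to ordinary band fractions.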